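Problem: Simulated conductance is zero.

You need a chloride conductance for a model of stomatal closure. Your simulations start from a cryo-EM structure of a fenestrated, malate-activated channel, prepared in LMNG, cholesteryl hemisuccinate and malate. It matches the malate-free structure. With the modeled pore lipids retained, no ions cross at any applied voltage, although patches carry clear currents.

Possible cause: The starting coordinates may reflect the purification. Cholesteryl hemisuccinate (CHS) builds up in micelles, and its succinate can outcompete malate at membrane-accessible arginines, apparently locking in a lipid plug. Longer runs may just sample that state, and deleting the lipids does not supply activated side chains.

Check: Search the maps for sterols contacting the malate site. Compute the pore radius with and without lipids, allowing about 1.8 Å for bare chloride.

Fix: Obtain a new starting structure.

1. Repeat the whole purification, including solubilization, without CHS.
2. Acquire images both with malate and without it.
3. Apply the same asymmetric classification, focused on pore and fenestration density, to each set.
4. Simulate any unplugged, malate-bound class under voltage, and compare its conductance with single-channel recordings.

Limits: Even a wide class may need further movement to conduct, and the artifact is not established across channel families. If CHS-free maps are unchanged, investigate structures in polarized bilayers. Use the measured conductance in your stomatal model meanwhile.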